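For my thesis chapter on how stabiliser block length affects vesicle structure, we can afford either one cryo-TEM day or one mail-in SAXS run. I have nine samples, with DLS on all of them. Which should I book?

Book the SAXS. Your chapter needs a trend across nine samples, and one run should give you membrane thickness and evidence of lamellarity for all of them, averaged over huge numbers of particles. A cryo-TEM day often covers only four to six samples well.

To get the most from the run:

- Send samples at about 1% w/w, with plenty of exactly matched solvent, and include a dilution series of one to check for interparticle effects.
- Ask for a q range of roughly 0.002 to 0.3 Å⁻¹, and give the facility your DLS sizes, since large vesicles may need lower q for a diameter.
- Check the contrast beforehand. A solvated stabiliser often scatters weakly, so expect better numbers for the membrane core than for the corona.
- If you compare uniformity, use the fitted radius spread (standard deviation divided by mean), allowing for instrument smearing. The DLS polydispersity index can misrank similar samples and read below 0.1 for broad ones.

Cryo-TEM becomes the better choice if you have no evidence that these are vesicles, or suspect that the longer stabilisers give mixtures with worms or spheres. DLS can't settle that, and mixtures make SAXS fits ambiguous. In that case, image the shortest, middle and longest blocks first.

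If your department has conventional TEM, try to get stained grids of those three before shipping, and ideally all nine, since small spheres scatter too weakly for a good vesicle fit to exclude them. Drying distorts vesicles, but the images will help justify your SAXS model to an examiner.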